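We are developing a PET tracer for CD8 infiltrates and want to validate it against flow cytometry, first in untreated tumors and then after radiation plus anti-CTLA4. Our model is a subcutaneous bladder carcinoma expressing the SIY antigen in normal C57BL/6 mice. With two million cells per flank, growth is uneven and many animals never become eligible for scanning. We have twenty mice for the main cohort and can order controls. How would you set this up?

Patchy cohorts like yours typically arise when a strong antigen provokes CD8 cells to slow or destroy the graft before it establishes. Extra tumor cells face the same attack. Removing CD8 cells briefly can give tumors in every mouse and still leave you something to image. By about three weeks they recover, infiltrate heavily and display exhaustion markers, probably because the tumor keeps supplying antigen as the antibody fades.

1. Choose a validated depleting anti-CD8, such as clone 2.43. The evidence rests on one model, so pilot it against an isotype control for take, growth and infiltration.
2. On day 0, implant 2.5–5 million cells subcutaneously and give 200 µg of antibody intraperitoneally. Twenty mice require 4 mg plus excess. Dose all groups alike, apart from undepleted controls, and never redose.
3. Confirm depletion in blood within a few days, then follow recovery weekly, using a staining clone that the depleting antibody does not block.
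4. Scan, harvest or start therapy at about three weeks. If CD8 cells have not returned, wait as humane endpoints allow.
5. Stain CD8 cells for PD-1, CD39, LAG-3, TIGIT, CD44, CD62L and Ki67, and include an SIY multimer. Expect mostly CD44-positive, CD62L-negative cells. Add CD4 and Foxp3 to capture regulatory cells.
6. Record the fraction of mice with tumors, CD8 cells per gram and peptide-stimulated interferon gamma, since markers alone cannot establish lost function.
7. Give undepleted controls the same therapy, compare responses, and stain both groups' tumor-specific CD8 cells for the residency marker CD103.

That last step is essential for your treatment arm. Briefly blocking the implantation response can prevent cures by radiation plus anti-CTLA4, and normal blood counts do not exclude this. Starting the combination three weeks after anti-CD8 has not been tested, so regard failure as a risk to check. Recovered cells may also differ in repertoire or residency.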